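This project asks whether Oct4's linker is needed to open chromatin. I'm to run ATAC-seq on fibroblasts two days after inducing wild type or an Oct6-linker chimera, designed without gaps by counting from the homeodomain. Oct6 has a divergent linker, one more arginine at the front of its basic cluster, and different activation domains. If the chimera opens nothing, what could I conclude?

The replaced stretch reaches the edge of another working part. When one alteration affects two parts, their combined damage gets pinned on the intended one. BRAF's dimer-interface mutant misleads this way, since it also binds some inhibitors poorly, making their effects look too dependent on dimers.

Here Oct6's arginine would ride in and enlarge a DNA-binding cluster. It probably accounts for such a chimera giving no reprogrammed colonies instead of fewer, and might affect chromatin opening too. Closed chromatin wouldn't establish that the linker is required.

I need the clusters aligned whole, with a gap within Oct4's, and the junction placed ahead of both, even if that alters the length. I'll profile that version beside the original and wild type at matched expression, and assign to the linker only the opening that both chimeras lose.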